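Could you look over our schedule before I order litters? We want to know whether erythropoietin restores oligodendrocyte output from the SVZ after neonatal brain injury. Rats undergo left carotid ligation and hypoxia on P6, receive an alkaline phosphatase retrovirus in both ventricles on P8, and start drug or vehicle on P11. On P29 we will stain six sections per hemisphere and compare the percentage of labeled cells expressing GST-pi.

Plan for fewer labeled cells on the left. By P8 the insult will probably have killed many of the cycling progenitors your vector depends on, and the expanding stem cells are too scarce to compensate. Six sections may be too few, and a normal percentage could conceal very low output.

1. Before ordering the full cohort, collect some pups on P10. Divide left labeled counts by right to obtain R. This shortfall has been characterized only narrowly, so you need a local estimate.
2. Multiply injured tissue sampling by about 1/R. An R of one third would call for eighteen sections, or additional animals.
3. Add hypoxia-only shams to validate the right side as a baseline.
4. On P29, remeasure R in the scored region for each arm. A further drop suggests poorer survival or expansion.
5. Judge restoration by oligodendrocyte counts, whose left-to-right ratio is R × (left fraction / right fraction). Report the percentages too.

If the drug helps, stain for apoptosis before crediting it with redirecting fate, since it may simply keep progeny alive.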